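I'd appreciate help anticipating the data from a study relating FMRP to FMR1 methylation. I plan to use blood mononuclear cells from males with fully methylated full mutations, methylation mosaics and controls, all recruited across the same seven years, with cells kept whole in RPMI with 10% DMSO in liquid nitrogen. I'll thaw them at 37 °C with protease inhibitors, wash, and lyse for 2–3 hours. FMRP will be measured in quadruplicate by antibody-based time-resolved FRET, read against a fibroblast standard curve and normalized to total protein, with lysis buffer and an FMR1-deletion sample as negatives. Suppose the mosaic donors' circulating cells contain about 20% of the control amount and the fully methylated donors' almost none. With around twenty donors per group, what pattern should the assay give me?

You should see three tiers: controls highest, mosaics averaging about a fifth of the control value, and fully methylated donors at or just above the deletion sample. With twenty per group, controls should separate clearly from both, and mosaics should exceed the fully methylated group on average, although the lowest mosaics may overlap it.

The FRET signal requires both antibodies to bind FMRP and scales with its concentration within the standard curve, so normalized readings should preserve the true proportions. Expect appreciable spread among controls, and expect mosaics with more unmethylated alleles to tend to read higher.

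Seven years of storage might make you wonder about degradation, but intact cells in liquid nitrogen are too cold for meaningful proteolysis. All three groups also span the same recruitment period, so sample age would not favour one of them. Thawing and lysis are the same for everyone, with protease inhibitors added at the thaw. The differences you measure should reflect the donors' FMRP levels.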